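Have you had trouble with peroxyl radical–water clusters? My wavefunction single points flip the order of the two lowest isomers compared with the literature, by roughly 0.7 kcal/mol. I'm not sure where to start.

A 0.7 kcal/mol flip is common for clusters like these and needn't mean anything is broken. My first suspicion is that you and the paper are comparing different quantities. I'd check in this order:

1. See whether the published ranking includes zero-point or thermal corrections, which can reverse isomers with different hydrogen bonding. Compare bare electronic energies first.
2. Run your method on the published coordinates. If the order recovers, geometry is responsible, so reoptimize tightly with a dispersion-corrected hybrid and confirm both minima with frequencies. Watch the free OH orientations.
3. Match the basis and counterpoise treatment. Small bases favor compact isomers, so use at least aug-cc-pVTZ and ideally extrapolate with aug-cc-pVQZ.
4. Check that both isomers have ⟨S²⟩ near 0.75, a stable SCF solution and the unpaired electron in the oxygen π* orbital perpendicular to the peroxyl plane. If one differs, restart it from DFT orbitals.
5. Consider the correlation treatment. MP2 and HFLD can miss a gap this small, and DLPNO-CCSD(T) needs TightPNO, preferably with iterative triples.

The second test is the most informative single calculation, since it separates geometry from method. If the disagreement survives all this, run ROHF-based CCSD(T)-F12 on both isomers if affordable. Should they end up within about 0.3 kcal/mol, report them as effectively degenerate.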